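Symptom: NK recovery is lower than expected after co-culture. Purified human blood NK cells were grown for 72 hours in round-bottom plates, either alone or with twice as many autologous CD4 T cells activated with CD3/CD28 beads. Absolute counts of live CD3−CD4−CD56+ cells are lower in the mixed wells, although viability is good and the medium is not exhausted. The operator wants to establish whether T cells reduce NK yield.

Recount by positive NK identity, keeping cells that are dim for CD3 or CD4. NK cells can acquire CD3 while touching activated T cells, and apparently CD4 as well. Excluding both markers can remove a third or more of them from mixed wells while leaving controls untouched.

1. On the next run, label all NK cells with CFSE before plating, and include T-only wells.
2. Disperse conjugates with EDTA and pipetting, then gate live singlets tightly.
3. Select CFSE-positive cells, including divided ones, and confirm NK markers. Without dye, select CD56+ cells expressing NKp46 or CD16.
4. Inspect CD3 and CD4 last, rejecting events as bright as T cells in the same well. Do not set this cutoff from NK-only or fluorescence-minus-one controls.
5. Compare yields with this gate throughout, and report 1 − (strict count/inclusive count) per donor.

Evidence is limited, especially for the dye-free gate, so check it against labelled wells and confirm by microscopy that dim events are single cells. Only a deficit that survives recounting suggests real loss.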